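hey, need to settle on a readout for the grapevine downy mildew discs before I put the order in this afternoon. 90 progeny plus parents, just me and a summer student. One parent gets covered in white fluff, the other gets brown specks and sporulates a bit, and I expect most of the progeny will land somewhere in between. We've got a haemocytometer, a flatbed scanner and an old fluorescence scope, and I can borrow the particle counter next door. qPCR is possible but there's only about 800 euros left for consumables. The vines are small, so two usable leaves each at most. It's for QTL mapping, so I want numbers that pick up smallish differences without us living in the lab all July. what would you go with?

I'd borrow the particle counter and measure sporangia per square centimetre. Both parents sporulate, so you need to resolve differences in amount, and it does that much faster than a haemocytometer. Skip qPCR and spend the money on plates, vials and electrolyte.

Cut four 1 cm discs from each of two leaves of matched age and randomise them, underside up, on 1% water agar, with both parents in every batch. Give each a 20 µl drop at about 50,000 sporangia per ml, remove the drops the next day, and keep them humid at 21 °C. At day six, pool each leaf's discs in a fixed volume of electrolyte, shake and count. That makes 184 samples, or a day or two of counting, so stagger the inoculations. Repeat on regrowth if you can, since another run helps more than extra discs.

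Before washing, scan the discs without squashing the fluff and score the brown specks separately, as necrosis may map differently.

Before ordering, check that the counter covers roughly 8 to 30 µm. Then try it on both parents and uninoculated discs against the haemocytometer. If debris swamps the low counts, fall back on sporulating area from the scans in Fiji, which is quick but less sensitive to sparse growth and can be fooled by leaf hairs.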